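A test tuned to a strong response can turn "less" into "none". Yeast geneticists meet this when they detect cell-wall chitin with a dye that inhibits growth. On rich medium, a moderate dose stops strains with plenty of restored chitin, while partly restored strains grow as if they had none. Another medium exposes them, possibly by increasing chitin production. Anything below a test's threshold can be mistaken for nothing.

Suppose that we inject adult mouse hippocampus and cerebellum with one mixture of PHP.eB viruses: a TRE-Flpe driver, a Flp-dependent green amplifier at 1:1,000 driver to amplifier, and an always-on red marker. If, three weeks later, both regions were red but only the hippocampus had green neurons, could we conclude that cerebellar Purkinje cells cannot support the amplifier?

Two unlike responders are again being judged at a single strength. The driver corresponds to the dye, and Purkinje cells to the partly restored yeast. Red proves infection, but green requires enough leaky Flpe to start a feedback loop, which probably happens less readily in these cells. We would be declaring a capable cell incapable.

Whereas the yeast test needs a different medium, this one needs a different dose. Purkinje cells label sparsely at about 1:30, with 30–300 times more driver than suits hippocampus. Compare 1:10, 1:30 and 1:100, counting green cells among red Purkinje cells. Because activation falls nonlinearly with viral genomes per cell, keep the amplifier at about 60% of every mixture and adjust only the driver.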